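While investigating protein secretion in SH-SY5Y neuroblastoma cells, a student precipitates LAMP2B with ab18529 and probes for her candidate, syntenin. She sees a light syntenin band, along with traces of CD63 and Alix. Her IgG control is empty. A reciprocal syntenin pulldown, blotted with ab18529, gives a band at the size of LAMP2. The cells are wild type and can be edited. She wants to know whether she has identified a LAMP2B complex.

The telling detail is the trace of CD63 and Alix, two LAMP2A associates, in an eluate made with ab18529.

Question 1. Why do her controls fall short?

Answer: This antibody can precipitate substantial LAMP2A, so all three proteins might have arrived with that isoform. IgG would not capture them, and the reciprocal blot uses the same antibody and can repeat the mistake. Pan-LAMP2 staining would not help, because the isoforms co-migrate.

Question 2. How should she find out what she captured?

Answer: She should lyse in 0.5% NP-40, divide the lysate equally among anti-LAMP2A ab18528, ab18529, pan-LAMP2 and matched IgG, and wash in 0.15% NP-40. She should then blot every eluate for LAMP2A, LAMP2B, CD63, Alix and syntenin. The essential reading is whether the ab18529 eluate contains LAMP2A, which would mark it as mixed. Existing evidence is qualitative and from one human line, so her lot needs testing.

Next, she should calculate syntenin signal divided by LAMP2A signal for each isoform pulldown, from unsaturated bands on the same blots. Comparable ratios suggest that LAMP2A alone explains the syntenin, although displacement of partners by tail antibodies makes this approximate.

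Question 3. What would justify assigning syntenin to LAMP2B after mixed capture?

Answer: Above all, she must repeat the pulldown without LAMP2A, targeting exon 9A and checking that LAMP2B and syntenin remain in the input. An alternative is tagged LAMP2B expressed near endogenous levels with its tail free. Syntenin qualifies if it persists without LAMP2A and disappears without LAMP2B, whereas loss in the LAMP2A knockout indicates dependence on LAMP2A. Recovering LAMP2A with ab18529 from LAMP2B-null cells would also confirm true cross-reactivity, since association between those isoforms could no longer explain it.

These follow-up tests are reasoned but not formally validated. Meanwhile, she should report only co-precipitation with an anti-LAMP2B antibody that also recovers LAMP2A.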